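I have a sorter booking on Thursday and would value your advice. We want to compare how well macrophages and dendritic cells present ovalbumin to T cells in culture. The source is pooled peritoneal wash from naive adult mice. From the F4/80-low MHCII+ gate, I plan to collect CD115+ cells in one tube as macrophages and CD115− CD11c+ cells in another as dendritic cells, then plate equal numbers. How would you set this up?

Collect three tubes: CD115+ CD11c− macrophages, CD115− CD11c+ dendritic cells, and the cells positive for both. That third population contains apparent dendritic cells as well as macrophages. Leaving it in your macrophage tube could credit macrophages with T cell stimulation that dendritic cells provided.

Intracellular RELMα distinguishes the two, but it requires fixation, so it cannot guide a live sort. Neither CD64 nor CD206 is an adequate surface substitute. Base your main comparison on the first two tubes, and label the third as mixed.

To learn its composition, reserve some of each surface-stained pool, kept cold to protect CD115. Fix and permeabilize this aliquot, stain for RELMα, and gate against an equally processed fluorescence-minus-one control. The RELMα+ share of the double positives estimates their macrophage content. The rest are likely dendritic cells, apart from any Ly6C+ cells, which are probably monocyte-derived.

This assignment has limited experimental backing and does not guarantee purity. Confirming it would mean testing Flt3L or CCR2 dependence. State also that your main comparison omits part of each lineage.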